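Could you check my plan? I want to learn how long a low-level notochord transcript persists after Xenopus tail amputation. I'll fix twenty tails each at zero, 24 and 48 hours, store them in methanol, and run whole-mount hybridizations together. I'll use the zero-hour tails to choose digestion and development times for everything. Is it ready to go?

One thing stands out: your reference sample is the easiest to get into. Conditions sufficient for an accessible target often fall short behind a barrier, and the shortfall looks biological. Transporter researchers see this when a reagent inhibits only partly from outside a cell, but works fully once detergent lets it reach its site inside.

Your fresh cut does the detergent's job by opening the notochord. Wound epithelium closes it within a day, so you could badly underestimate how long the transcript lasts, however identically you handle the tubes.

Choose your conditions on healed tails before running the series. For 24 and 48 hours, use proteinase K for 15 minutes, piloting from 10 µg/mL at room temperature. Lengthen each wash in PBS with 0.2% Tween to 10 minutes, and give BM Purple with levamisole about 24 hours. Keep fresh cuts as positive controls, even if they saturate, and score detection without treating darkness as abundance.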